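A protein biochemist would naturally assume that destroying a precursor's cleavage site stops it being cut. With the secreted protein GDF15, however, Caco-2 cells go on releasing mature-sized product, possibly by using a second site. Trusting the mutation means underestimating how much is there.

A fly geneticist might equally trust a long-accepted null mutation in the receptor Draper. That mutant still makes some protein, and its neurons are pruned mostly normally, whereas complete loss disrupts pruning consistently. Both interventions remove less than their descriptions promise.

Exercise.

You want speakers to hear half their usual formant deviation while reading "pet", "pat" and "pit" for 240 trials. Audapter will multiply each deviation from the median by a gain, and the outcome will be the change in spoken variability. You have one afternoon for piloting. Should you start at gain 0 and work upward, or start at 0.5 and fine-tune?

Solution. Starting at 0.5 assumes that the intervention removes exactly what it claims to. The gain is like the mutation, and heard deviation is like the protein still being made. If too much survives, unchanged speech could wrongly suggest that halving feedback variability has no effect. Unlike the geneticist, you have no true null to order, so you must calibrate what you have.

Start at 0. In Audapter that setting can leave roughly half the measured deviation, probably because tracking and filtering are imperfect. Intermediate gains are untested, but 0.5 is likely to remove too little. Record both microphone and headphone audio, re-track them offline, and divide mean heard deviation by mean produced deviation for each speaker. Move upward only if the result is clearly under 0.5.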